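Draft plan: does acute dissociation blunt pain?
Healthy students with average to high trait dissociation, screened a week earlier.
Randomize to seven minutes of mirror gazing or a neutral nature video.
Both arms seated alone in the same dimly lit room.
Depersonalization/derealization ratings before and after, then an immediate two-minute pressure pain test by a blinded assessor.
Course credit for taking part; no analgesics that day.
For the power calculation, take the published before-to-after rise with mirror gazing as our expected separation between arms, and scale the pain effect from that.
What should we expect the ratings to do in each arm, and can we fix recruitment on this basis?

The ratings will register how unreal or detached a student reports feeling at two moments. A before-to-after rise with mirror gazing therefore contains whatever the mirror does, plus the effects of sitting still, being alone in low light and answering the same suggestive questions twice. The power calculation treats that whole rise as the gap between arms, which holds only if the video arm stays flat.

I see little reason to count on that. The controls also spend seven minutes alone in a dim room, looking steadily at something undemanding, and the sample excludes the people least prone to dissociate. Calling the video neutral describes its emotional content, but quiet absorption could still produce some detachment. Sharing the room is good for isolating the mirror's contribution, yet it also gives the controls part of the induction.

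Other worries seem smaller. Dissociation may fade quickly, but the pain test is immediate and lasts two minutes. Analgesics are excluded, the assessor is blinded, and course credit is the same in both arms. Randomization protects against systematic baseline differences, although it cannot make the treatments produce different states.

The arithmetic makes the control response important. If the video produces half the mirror's rise, the separation halves, the pain effect scaled from it halves, and the required sample roughly quadruples. A null pain result could then mean only that both groups dissociated to a similar degree. I expect ratings to rise in both arms, probably more with the mirror, but I cannot tell from these facts how much more.

I would not fix recruitment yet. I would first pilot both arms in that room with similarly screened students, collecting only the ratings, and estimate the between-arm difference adjusted for baseline. If a conservative value for that difference gives an affordable sample, I would recruit to that number. If the arms rise nearly together, I would replace the video with a more engaging, outwardly directed task and establish the separation before testing pain.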